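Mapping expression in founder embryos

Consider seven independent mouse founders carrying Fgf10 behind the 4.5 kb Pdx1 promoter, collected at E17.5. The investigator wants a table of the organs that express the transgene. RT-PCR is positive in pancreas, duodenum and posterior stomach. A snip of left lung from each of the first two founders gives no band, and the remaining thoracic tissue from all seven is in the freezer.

Entering "lung: negative" would dismiss a likely expression site on the strength of two snips. Early lung expresses Pdx1 weakly and briefly, and FGF10 appears to preserve the expressing cells, making that activity last. Expect lung malformation in about half of founders, though this estimate is rough. Sometimes only one lobe is involved. Therefore test all five lobes separately in every founder by transgene-specific RT-PCR, and locate producing cells by in situ hybridization at several levels. Use nontransgenic littermate lung as the negative, and report results by founder and lobe.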